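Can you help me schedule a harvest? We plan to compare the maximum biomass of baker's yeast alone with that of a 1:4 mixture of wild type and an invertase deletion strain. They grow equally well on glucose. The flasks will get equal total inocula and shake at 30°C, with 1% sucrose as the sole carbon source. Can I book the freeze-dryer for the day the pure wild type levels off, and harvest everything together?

One might fear that the deletion strain is generally sickly, but its growth on glucose answers that. What affects your booking is that the cultures differ in how many cells make an enzyme that feeds them all. When non-producers take much of the released food, producers probably have less to multiply on, and growth may be delayed or curtailed.

Only a fifth of your mixture secretes invertase. If it is still growing when the wild type finishes, your harvest will record a delay as lost yield.

I can't tell you which way your yeast will go, as results differ across labs and organisms. Bacillus on protein can fail to grow measurably with 80% non-producers. A fungus on sucrose can catch up from that same fraction in nearly twice the time, and some mixtures outyield pure producers.

Hold the booking and run small flasks with 0%, 20%, 50% and 80% deletion strain, at 1% sucrose and a lower concentration. Track turbidity, leaving room for at least twice the wild type's time. Then schedule each harvest for that culture's own plateau.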